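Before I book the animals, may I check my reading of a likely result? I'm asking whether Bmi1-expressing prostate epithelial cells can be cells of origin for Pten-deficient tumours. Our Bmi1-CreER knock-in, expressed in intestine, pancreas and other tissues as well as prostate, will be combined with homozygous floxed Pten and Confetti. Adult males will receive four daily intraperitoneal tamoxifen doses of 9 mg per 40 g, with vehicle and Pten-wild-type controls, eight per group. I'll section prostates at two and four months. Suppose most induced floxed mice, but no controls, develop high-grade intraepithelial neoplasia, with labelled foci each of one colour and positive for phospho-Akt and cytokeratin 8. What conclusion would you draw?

The lineage mark begins in cells expressing Bmi1 while tamoxifen is present. Cre can then recombine Confetti and both Pten alleles, and descendants inherit those changes whether or not they continue expressing Bmi1. These events are separate, so some coloured cells will retain Pten and some deleted cells will stay dark. That would distort an estimate of transformation frequency, but coloured neoplastic foci with phospho-Akt tie the lineage to the expected consequence of Pten loss. The vehicle group checks for leaky recombination, and the wild-type group checks for effects of tamoxifen and the knock-in.

Tamoxifen also reaches intestine, pancreas and any Bmi1-expressing stroma, so Pten loss elsewhere could influence the prostate. To overturn the conclusion, however, it would have to produce lesions that arose from some other lineage. Such lesions should be mostly unlabelled or mixed, rather than repeatedly single-coloured, cytokeratin 8-positive and phospho-Akt-positive. Epithelial Pten loss is already known to suffice for prostatic neoplasia, and outside help would not change which cell founded a focus. Disease in other organs matters more for welfare and survival to four months, so monitoring and booking should allow for it.

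At sectioning, each focus records the descendants that survived and expanded. Uniform colour supports clonal growth, although an occasional same-colour merger is possible. What is lost is the founder's original phenotype, because basal cells can become luminal after Pten deletion. Cytokeratin 8 therefore describes the lesion without proving a luminal founder.

The result would support the conclusion that Bmi1-expressing prostate epithelial cells can be cells of origin for Pten-deficient high-grade intraepithelial neoplasia, with apparently clonal foci of luminal phenotype. The design suits that question. It would not show that these are the only or preferred cells of origin, and a claim about invasive carcinoma would require evidence of invasion.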